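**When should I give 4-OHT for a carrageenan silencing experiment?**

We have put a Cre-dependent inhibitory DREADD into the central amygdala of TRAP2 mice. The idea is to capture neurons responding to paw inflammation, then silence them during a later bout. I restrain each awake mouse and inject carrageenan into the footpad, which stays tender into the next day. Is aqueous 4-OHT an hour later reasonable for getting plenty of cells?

**Best answer:** Your footpad injection takes seconds, but the inflammation lasts all day. Restraint and puncture induce amygdala CreER too, so dosing at one hour risks putting your DREADD into handling-responsive neurons. Saline controls cannot tell you which cells those are.

Let that brief response subside, starting with a five-hour delay. This figure rests on limited formalin evidence, so check it for carrageenan in reporter mice. Compare carrageenan with saline at two and five hours, and include a 4-OHT-only group. Pick the delay that leaves saline near that baseline and carrageenan well above it, even at the cost of fewer cells.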